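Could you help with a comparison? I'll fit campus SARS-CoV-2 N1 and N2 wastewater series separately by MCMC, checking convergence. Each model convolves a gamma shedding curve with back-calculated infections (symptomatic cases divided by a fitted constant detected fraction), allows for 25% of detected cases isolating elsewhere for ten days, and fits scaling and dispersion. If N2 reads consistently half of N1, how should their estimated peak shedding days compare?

I start with what a factor of two can do in this model. The predicted signal is a scale factor multiplied by infections convolved with the shedding curve. Peak day comes from the shape and lag of the series, so halving every observation can be absorbed entirely by the scale, with dispersion adjusting if the likelihood requires it.

If both fits converged and the timing were still wrong, I would look first at the detected fraction, because convergence cannot show that it is correct. A constant fraction mostly multiplies the infection curve, so it trades off against scale and will be poorly identified. It can reach timing through the isolation correction, since the share of all infections removed is 25% times that fraction. If detection were really 30% and I fitted 60%, I would remove 15% of shedders during isolation instead of 7.5%. That modest reweighting might shift the absolute peak slightly, but both targets share the same cases and isolation rule, so it would shift them together. To separate them, the fits would have to settle on very different fractions, and a constant ratio gives them no reason to do so unless a tight scale prior forces it.

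I also wonder whether N2, being lower, could fall below the detection limit more often, losing the tails and distorting the fitted curve. That would require many samples near the limit, and a consistent ratio of one half suggests that this is not happening.

I therefore expect essentially the same peak shedding day for N1 and N2, with largely overlapping posteriors and an N2 scale about half as large at a given detected fraction. I would calculate each peak as (shape − 1) divided by the gamma rate, for shape above one. Agreement would show consistency between the assays, while the absolute day would still depend on their shared back-calculation.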